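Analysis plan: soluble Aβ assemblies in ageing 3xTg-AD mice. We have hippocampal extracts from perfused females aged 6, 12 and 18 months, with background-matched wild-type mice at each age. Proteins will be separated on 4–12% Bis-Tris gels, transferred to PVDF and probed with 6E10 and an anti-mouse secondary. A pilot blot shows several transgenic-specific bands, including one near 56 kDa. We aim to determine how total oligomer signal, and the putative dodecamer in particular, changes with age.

The 56 kDa band will not be scored as Aβ until we have examined mice carrying human tau without human APP. Their lysate can give a 6E10 band at about 55 kDa, possibly through cross-reaction with tau. Our 3xTg-AD mice express both proteins and wild-type mice express neither, so that comparison cannot identify the source. An increase with age would not help, because tau also accumulates.

1. We will load tau-only lysate beside the samples, using rTg4510 or JNPL3 because they share the P301L mutation. Age, region and extraction will be matched, as will tau isoform and expression where possible.
2. The same gel will carry an APP transgenic without human tau, wild-type lysate and synthetic Aβ.
3. A duplicate, including the tau-only lane, will receive secondary antibody alone to reveal IgG heavy chain at about 50 kDa.
4. Another duplicate will be probed for total human tau. A blank tau-only lane on the 6E10 blot will count as reassuring only if it holds at least as much tau as the samples.

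A band in the tau-only lane cannot be human Aβ. If it requires 6E10, is absent from wild-type and comigrates with tau, we will suspect cross-reactivity and exclude the matching 3xTg-AD band from oligomer totals until it is identified. Including it could inflate those totals by its entire intensity. We will not subtract the control signal, since tau levels differ between lines.

To identify the band, we will compare tau immunodepletion with mock depletion and test whether Aβ40 or Aβ42 end-specific antibodies recover it. Bands confined to APP-expressing lines must still be distinguished from APP fragments, especially C99 near 12 kDa.

Evidence for the tau-associated band is limited to the P301S line PS19, and its identity is unconfirmed. These controls will test whether it occurs in our material.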